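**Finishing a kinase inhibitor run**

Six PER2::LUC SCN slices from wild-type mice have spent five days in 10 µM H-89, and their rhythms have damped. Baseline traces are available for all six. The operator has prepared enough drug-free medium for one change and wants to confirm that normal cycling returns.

The usual approach is to wash out once and record, and its flaw is that it misses recovery in Bmal1-null slices, which generally need a second change after prolonged H-89 or MDL-12,330A. These slices are wild type and should resume cycling immediately, so that flaw does not apply.

Go ahead with the single change. Move each insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal the dish, and record at 36 °C for about a week. Subtract drift and confirm repeated peaks roughly 24 hours apart, matching the baseline.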